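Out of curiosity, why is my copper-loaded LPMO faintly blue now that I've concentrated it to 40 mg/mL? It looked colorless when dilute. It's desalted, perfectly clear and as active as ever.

That is almost certainly the normal color of the active-site Cu(II), and nothing is wrong. The type 2 copper in an LPMO has a weak, broad absorption band around 600 to 700 nm, with an extinction coefficient of roughly 50 to 150 per molar per centimeter, so you only see it in concentrated samples.

For a 25 kDa enzyme, 40 mg/mL is 1.6 mM, which gives an absorbance of about 0.1 to 0.2 over 1 cm. That is just enough for a pale blue tint, whereas at 1 mg/mL it would be invisible. Since your sample is desalted, clear and fully active, you can carry on using it as it is.

A few habits help with a stock this concentrated:

- Flash-freeze small aliquots and keep them at −80 °C, with a working aliquot at 4 °C.
- Make an intermediate dilution for assays, since going straight to 1 µM means pipetting less than a microliter per milliliter.
- Keep ascorbate and other reductants out of the stock. They produce colorless Cu(I), and reduced enzyme can damage itself when no substrate is present.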